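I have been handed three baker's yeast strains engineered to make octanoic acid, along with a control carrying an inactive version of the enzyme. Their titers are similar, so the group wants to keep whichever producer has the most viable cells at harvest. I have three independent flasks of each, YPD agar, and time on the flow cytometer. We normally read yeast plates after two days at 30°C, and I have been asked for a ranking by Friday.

Above all, I must keep recounting the same plates until every strain has stopped adding colonies. Cells stressed by their own product can take days to resume growth, and even close relatives can differ in that delay. A two-day count is the final count multiplied by the share visible so far. My slowest strain could be my best survivor and still come last on Friday. It could also be a poor survivor, since delay alone predicts nothing. Agreement among replicates won't help, because they share the bias.

I will plate several dilutions of every flask, including the control, on nonselective YPD, and measure total cells/mL by cytometry at the same time. I will keep the sparse plates, which may become the countable ones, and hold blanks alongside them to reveal contamination.

After the usual incubation, I will dot each colony and record a provisional count. The plates will then sit at room temperature, protected from drying, while I mark newcomers daily. I will allow at least five days and stop only when all strains have gone two consecutive days without additions. Five days is a thinly supported figure borrowed from E. coli, so my daily counts must settle the timing for yeast, and again for any new construct or harvest age.

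From plates ending with about 30–300 colonies, I will calculate CFU/mL = colonies / (mL plated × dilution), writing the dilution as a fraction. Dividing by total cells/mL gives the culturable fraction, which should approach one for the healthy control.

My report will list that fraction and the time to plateau separately. I will also divide each first count by its final count, since our two-day habit supports comparisons only if those ratios are similar. The ranking may have to wait until next week.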